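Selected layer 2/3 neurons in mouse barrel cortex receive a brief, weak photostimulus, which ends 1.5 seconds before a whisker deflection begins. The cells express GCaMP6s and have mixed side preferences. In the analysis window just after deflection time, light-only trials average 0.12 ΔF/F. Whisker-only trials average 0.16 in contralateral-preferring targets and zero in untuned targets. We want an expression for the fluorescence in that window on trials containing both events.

Begin with how the signal forms. Well below indicator saturation, fluorescence is approximately a sum of slowly decaying transients, one per spike. Let P be the contribution of light-evoked spikes to the window and S that of whisker-evoked spikes. The combined signal is then C = P + S − D, where D represents activity lost through interaction.

When light and touch arrive together, sensory inhibition can oppose the light-driven firing. D is then around 0.1 ΔF/F in untuned and oppositely tuned cells, although it stays near zero in cells that touch drives well.

In this protocol, the light ends 1.5 seconds before touch begins. Its spikes have already occurred, and only their fluorescence lingers. Later inhibition cannot cancel them, and a brief, weak pulse should have little effect on a touch response so long afterwards. Hence D is approximately zero for every class, leaving ordinary addition, C = P + S.

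Contralateral-preferring targets should give 0.12 + 0.16 = 0.28, and untuned targets should give 0.12. Measure all terms in the same window, against a baseline taken before the light.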